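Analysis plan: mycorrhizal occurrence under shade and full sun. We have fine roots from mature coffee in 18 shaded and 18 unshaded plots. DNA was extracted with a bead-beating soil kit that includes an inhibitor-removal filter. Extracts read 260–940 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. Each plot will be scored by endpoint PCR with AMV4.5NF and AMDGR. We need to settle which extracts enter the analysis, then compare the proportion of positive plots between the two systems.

The customary first step would be to exclude extracts with poor ratios, which here could discard every plot needlessly. Root compounds that pass through this kit can absorb ultraviolet light without inhibiting polymerase once diluted, and our short, multicopy target needs little template. Eligibility will therefore rest on trial PCR. We will dilute each extract by its reading divided by 20, amplify 2 µL, and accept a distinct band near 300 bp with a blank no-template control. Because evidence for weakly colonised roots is lacking, negatives will be retested with more template, less template and a spike of amplifiable DNA before scoring.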